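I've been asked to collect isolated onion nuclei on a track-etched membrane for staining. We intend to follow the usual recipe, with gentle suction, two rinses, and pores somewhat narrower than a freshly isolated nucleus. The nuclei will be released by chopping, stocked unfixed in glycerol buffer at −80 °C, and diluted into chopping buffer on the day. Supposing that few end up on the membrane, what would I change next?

I could load more, but first there's an assumption to inspect. The cutoff suits fresh material, and I'm applying it to material that has been stored and reconstituted. Things don't always resume their former size on returning to their former solution, and near a cutoff even a modest change decides what is kept.

If these nuclei stay shrunken, they could be going through the pores. I'd blame breakage or poor extraction while pouring intact nuclei away.

Human cell nuclei stored at −80 °C in 70% glycerol can remain roughly a quarter narrower and a third lower after dilution into their original buffer. With no known mechanism, that gives me only a suspicion about onion, and no usable correction factor. So I'll save the filtrate and stain it for intact nuclei. I'll also divide a preparation and measure at least 20 nuclei fresh and 20 after storage, in chopping buffer on the same surface, recording width and height at the time I'd normally filter. If shrinkage is responsible, the thawed nuclei should be smaller, with many near or below the pore diameter. In that case I'll choose pores comfortably below the smallest thawed nuclei, and write the storage conditions into the recipe beside the pore size.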